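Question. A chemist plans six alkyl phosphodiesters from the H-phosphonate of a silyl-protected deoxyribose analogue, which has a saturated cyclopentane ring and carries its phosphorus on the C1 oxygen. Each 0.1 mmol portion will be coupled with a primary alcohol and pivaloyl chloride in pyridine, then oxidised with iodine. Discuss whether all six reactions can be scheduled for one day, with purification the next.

Model answer. The schedule relies on a solvent, present in enormous excess, doing only its intended job. Background ingredients can do more: ordinary buffer salt, for unknown reasons, can prevent weak assembly of engineered light-harvesting proteins. In reactive sugars, pyridine can displace an activated C1 phosphorus group to form a glycosyl pyridinium salt. Avoiding this takes 2,6-lutidine in both stages and a day-long coupling, which would wreck this timetable.

However, that easy substitution depends on a ring oxygen stabilising positive charge at C1. A cyclopentane has no ring oxygen, so its C1 is an ordinary secondary carbon, and the compound is a non-anomeric H-phosphonate despite its numbering. The chemist should keep pyridine, allow minutes for each coupling, and stagger the six oxidations and work-ups through the day.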